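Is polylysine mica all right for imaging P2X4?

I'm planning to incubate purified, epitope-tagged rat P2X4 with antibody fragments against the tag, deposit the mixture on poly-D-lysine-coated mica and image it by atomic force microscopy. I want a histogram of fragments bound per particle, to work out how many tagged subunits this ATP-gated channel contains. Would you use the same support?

Yes. Polylysine becomes a concern when you are measuring how fast this channel responds or how much ATP it needs. On that surface, shape changes that otherwise take seconds can require minutes and high doses.

You are counting tagged subunits, and that number does not depend on a response to ATP. Firm attachment helps you, because small bound fragments are easier to see on particles that stay put. On uncoated mica, many particles would move. Coat the mica as planned and build your histogram.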